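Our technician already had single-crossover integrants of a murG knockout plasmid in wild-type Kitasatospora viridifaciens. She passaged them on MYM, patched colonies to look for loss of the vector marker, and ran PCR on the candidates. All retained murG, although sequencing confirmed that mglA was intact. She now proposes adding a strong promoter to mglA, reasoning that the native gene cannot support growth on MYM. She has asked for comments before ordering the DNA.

The promoter can wait, because her screen tested whether the mutant could be isolated on MYM, which differs from whether it can grow there. With native mglA, an established murG deletion strain grows and sporulates normally on MYM, yet selection on that medium can produce none.

I recommend repeating the selection on LPMA, the L-phase medium containing 20% sucrose, at 30°C. Above all, the passaging and patching must be done on LPMA, as the second crossover is the step that removes the gene. A matching MYM series will show whether the medium makes the difference, which is worth checking because recovery frequencies are unknown.

She should pick colonies that keep the cassette and lose the backbone, then verify by sensitive PCR that none of their chromosomes carries murG. Only then should she transfer them to MYM, without delay, since long exposure to sucrose can select variants that multiply without walls. After about seven days, she can compare independent mutants with the parent. Low-dose penicillin and ampicillin, with tetracycline as a control, can reveal a wall defect that appearance hides.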